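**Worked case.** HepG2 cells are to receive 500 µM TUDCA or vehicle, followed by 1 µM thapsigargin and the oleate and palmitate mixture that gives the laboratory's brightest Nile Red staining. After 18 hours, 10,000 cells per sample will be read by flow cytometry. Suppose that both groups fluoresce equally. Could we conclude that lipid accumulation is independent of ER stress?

**Solution.** The stimulus was selected for the size of its response. Such conditions can be poor for detecting reversal, because much of the response may arise without the process being inhibited.

Here the fatty acids may fill droplets with little help from thapsigargin, leaving TUDCA a small target. The error would be toward overlooking ER stress, so the conclusion does not follow.

In iPSC-derived hepatocytes, a maximal palmitate load can conceal rescue entirely: TUDCA lowers thapsigargin-enhanced lipid at 0–50 µM but not at 200 µM. The reason is only partly understood, and for HepG2 cells masking remains a suspicion.

To check it, fix oleate at 25 µM and test 0, 50, 100 and 200 µM palmitate alongside the usual mixture. At each load, measure lipid with fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R). Verify that TUDCA lowers CHOP and spliced XBP1 at about 4 hours. Then calculate the fraction rescued, (S − R)/(S − F), wherever S clearly exceeds F. If masking is responsible, rescue should emerge as the load falls.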